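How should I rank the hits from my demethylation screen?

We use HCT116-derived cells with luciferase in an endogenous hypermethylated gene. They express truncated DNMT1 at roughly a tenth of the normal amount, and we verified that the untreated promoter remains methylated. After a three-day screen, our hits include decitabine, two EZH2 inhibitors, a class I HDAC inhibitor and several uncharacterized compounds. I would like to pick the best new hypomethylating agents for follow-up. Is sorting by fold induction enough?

Most people would sort by brightness and send the top compounds for DNMT1 enzyme assays, reasoning that a methylated promoter must lose methylation to turn on. In your line, that could send you after compounds that leave methylation untouched.

With so little DNMT1, and that truncated, EZH2, EED and class I HDAC inhibitors can each induce a methylated reporter roughly tenfold or more. DNMT1 normally helps recruit repressors, and yours probably does this poorly despite maintaining methylation. Your histone-directed hits may well be acting on their usual targets, and the unknowns could be doing likewise.

I would proceed as follows.

1. Check which interaction regions your truncation removes, since both missing regions and low abundance may matter.
2. Run single-agent dose series of decitabine, tazemetostat, mocetinostat and your hits in the hypomorph and parental cells for 72 hours. Start around 1 µM for tazemetostat and 300 nM for mocetinostat. Within each line, calculate fold induction = treated signal / vehicle signal. Expect decitabine to lead, and the histone-directed drugs to be far weaker in the parent.
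3. Bisulfite-sequence the promoter after treatment. This step matters most, because only compounds that lower methylation belong in your ranking. Induction without that change points to chromatin-mediated derepression.
4. Test that interpretation by qPCR of several methylated genes and by promoter ChIP. EZH2 inhibition should reduce H3K27me3 and HDAC inhibition should increase H3K27ac, both more strongly in the hypomorph.
5. Consider counterscreening in a UHRF1-hypomorphic reporter line, which should respond much less to histone-directed compounds.

This behavior has only been established for one truncated allele in one background, and its size depends on the locus, so rely on your own calibration. The recruitment explanation is also unproven. You could test it by putting full-length DNMT1 back and seeing whether the sensitivity fades.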